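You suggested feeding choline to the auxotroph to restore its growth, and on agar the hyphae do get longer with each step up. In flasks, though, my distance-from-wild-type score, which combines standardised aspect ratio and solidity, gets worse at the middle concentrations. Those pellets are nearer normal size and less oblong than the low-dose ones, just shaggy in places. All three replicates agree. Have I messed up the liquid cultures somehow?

Your cultures are probably fine, and the score is the likeliest culprit. Uniformly stunted hyphae give a smooth outline. When normal ones return in patches, they enlarge the convex hull and solidity drops, which can outweigh the better aspect ratio. Your score also gives no credit for recovered size.

1. Plot size, aspect ratio and solidity separately against choline. If only solidity worsens, you've located the effect. Check its scaling too, since a tiny wild-type standard deviation magnifies small differences.
2. Overlay the masks on about ten images per dose. If they include debris or catch the fringe inconsistently, fix the threshold and rerun everything.
3. Check the shaggy patches under the microscope. If the hyphae look healthy, rank doses by their gaps from wild type in diameter, aspect ratio and percentage of fungal area in pellets, reporting solidity separately.
4. Separate core from fringe with a morphological opening, using one radius throughout. Report core size and shape, with fringe area fraction alongside. Keep the original score too, and confirm the revised ranking on fresh cultures.

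The shagginess itself is probably partial rescue, with enough choline for normal extension over only part of the surface. Alternatively, the middle doses may run out before harvest. To distinguish these, repeat one middle dose with and without a halfway top-up, imaging before the addition and at harvest. Pellets that start smooth and turn shaggy only without the top-up suggest depletion, so feed them or harvest earlier.

Include wild type at the same dose and take dry weights, which will show whether growth is rescued even if shape stays ambiguous.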